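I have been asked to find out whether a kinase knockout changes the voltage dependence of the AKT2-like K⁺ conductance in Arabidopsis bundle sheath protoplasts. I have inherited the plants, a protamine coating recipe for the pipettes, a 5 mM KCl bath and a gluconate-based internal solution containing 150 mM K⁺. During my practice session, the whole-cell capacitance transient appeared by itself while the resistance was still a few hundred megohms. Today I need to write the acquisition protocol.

My first instinct is to park each cell at −75 mV, near E_K, while the seal tightens. But these cells open before reaching a gigaseal, and then a negative hold often makes the inward current grow until the cell is lost.

So I will command 0 mV before touching the membrane and stay there. The current should decline and level off, usually within ten minutes. Growing inward current will be my warning of failure. Even a bad seal looks quiet near zero, so I must test input resistance and access with small steps.

Brief negative pulses are tolerated. I can run one-second steps from +120 to −160 mV, provided I return to 0 mV for 20–30 seconds between them. Most of the conductance stays active at that hold, which rules out ordinary leak subtraction. Instead, I will follow each step with a 30 ms ramp from +70 to −70 mV and fit the slopes against junction-corrected step voltage, using a Boltzmann curve plus a constant background.

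This hold comes from one laboratory's experience, so I will log drift and survival in both genotypes.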